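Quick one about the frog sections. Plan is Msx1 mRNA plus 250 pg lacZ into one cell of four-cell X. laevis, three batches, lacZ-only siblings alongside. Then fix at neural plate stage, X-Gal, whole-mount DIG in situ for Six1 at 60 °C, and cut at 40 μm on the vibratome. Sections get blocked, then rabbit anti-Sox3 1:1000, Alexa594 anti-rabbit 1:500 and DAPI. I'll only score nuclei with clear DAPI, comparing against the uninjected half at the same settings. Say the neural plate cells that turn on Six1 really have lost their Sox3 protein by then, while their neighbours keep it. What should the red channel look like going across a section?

Sox3 is nuclear, so the uninjected neural plate should provide a band of red nuclei for comparison. The main concern is that the in situ and X-Gal precipitates absorb light and could darken nuclei that still contain Sox3. Mimicking loss would require removing roughly 80–90% of the red signal. Absorption is not identical across channels, but a deposit that dense should also visibly dim DAPI, so scoring only clear nuclei largely deals with this. Slight red dimming would be less convincing.

Antibody supply and access are unlikely to limit staining. Roughly 200 μL at around 1 μg/mL contains nearly 10¹² antibodies, against perhaps 10⁸ Sox3 molecules per section. Diffusion over the 20 μm to the section's centre takes minutes to tens of minutes, against a usual incubation of hours. Epitope damage at 60 °C would affect both halves and show on the control side.

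Overlap matters mainly at boundaries. With cells roughly 15–20 μm across, a 40 μm section holds two or three layers, so a positive nucleus can overlie a negative one. Focusing on individual nuclei, ideally in optical sections, separates them.

Going across a section, the red channel should show a continuous population of bright nuclei through the uninjected neural plate, then a mosaic on the injected side. Nuclei within ectopic Six1 patches should remain clear in DAPI but fall to background in red, while adjacent Six1-negative neural nuclei stay about as bright as those opposite. The lacZ-only siblings should retain red nuclei on both sides, including in scorable X-Gal-positive cells.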